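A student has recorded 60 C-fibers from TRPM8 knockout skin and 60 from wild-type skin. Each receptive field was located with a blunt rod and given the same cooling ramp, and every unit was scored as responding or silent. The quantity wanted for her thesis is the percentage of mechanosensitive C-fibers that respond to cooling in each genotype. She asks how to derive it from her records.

A class with frequency f escapes n independent draws with probability (1 − f)^n. Setting this to 0.05 gives f ≈ 3/n, here 5%. So rare a class matters when judging total residual cold sensitivity, because it may fire strongly, and that question requires an additional ice search.

Her target, however, is prevalence among mechanosensitive fibers. Each counts once however hard it fires, and the rod samples exactly that population. With k responders, she should report 100 × k/60 percent per genotype, with a confidence interval. Adding ice-selected units would only inflate the estimate.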